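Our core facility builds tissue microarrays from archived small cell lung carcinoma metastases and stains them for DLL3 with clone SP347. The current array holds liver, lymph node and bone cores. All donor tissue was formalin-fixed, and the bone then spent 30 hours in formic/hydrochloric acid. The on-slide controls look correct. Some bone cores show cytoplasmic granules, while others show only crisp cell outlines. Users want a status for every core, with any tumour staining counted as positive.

1. Attach the decalcifier and exposure time to each position on the array map. Sharing a slide equalises staining conditions, but each core keeps its processing history.

2. Enter cytoplasmic and membranous staining in separate columns. Real DLL3 is typically granular and cytoplasmic. A day or two in this acid can weaken it and also give negative cells stained membranes, even after fixation.

3. Mark the bone cores with outlines alone "indeterminate, possible decalcification artefact", however many cells stain. Counting them as positive could admit nonexpressing tumours, while calling them negative ignores signal the acid may have erased.

4. Release the cores with granular cytoplasm as positive, noting that intensity in bone may be understated.

5. Resolve held cases on undecalcified or validated, gently decalcified tumour, preferably from the same lesion. Another punch from that block carries the same damage.

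6. Check the process by putting known negative material through the same 30 hours, in replicate, beside formalin-only material. The evidence is limited to a few cell lines, and routine on-slide controls cannot expose this fault.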